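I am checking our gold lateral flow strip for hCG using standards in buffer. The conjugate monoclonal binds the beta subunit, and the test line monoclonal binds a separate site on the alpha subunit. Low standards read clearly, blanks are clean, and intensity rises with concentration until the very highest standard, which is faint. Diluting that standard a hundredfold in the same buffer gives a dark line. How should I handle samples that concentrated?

A hasty reading would report very high hCG as low. This is the classical hook, in which excess antigen saturates both antibodies. Excess detector can also weaken lines when the antibodies compete for an epitope, although evidence varies between labs. Yours bind separate sites, so that competition is absent and ordinary sample dilution is the remedy.

Run potentially high samples neat and at 1:10, 1:100 and 1:1,000, alongside blanks. Multiply readings within the calibrated range by their dilution factors. Check that two successive dilutions agree, and dilute further if they do not.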